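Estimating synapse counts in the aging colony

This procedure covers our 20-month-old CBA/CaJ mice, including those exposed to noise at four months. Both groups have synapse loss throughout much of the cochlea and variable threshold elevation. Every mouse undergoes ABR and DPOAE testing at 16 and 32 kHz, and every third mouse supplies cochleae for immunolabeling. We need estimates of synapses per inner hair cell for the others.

1. Record wave 1 amplitude at 60 dB SPL first. This choice matters most. The conventional 80 dB SPL is meant to minimize outer hair cell effects, but costs roughly half a synapse in accuracy in such mice.
2. Inspect the highest-threshold ears, and extend averaging before raising the level. This recovers small peaks while preserving the more informative stimulus.
3. Collect 70 and 80 when possible, and model them separately, because support for 60 is narrow and needs local confirmation. Skip growth slopes, which bring no improvement.
4. Regress frequency-matched counts as b0 + b1 × amplitude. A DPOAE threshold term is optional because it barely changes the error.
5. Omit envelope following responses on busy days, since the best performs about as well as step 1.
6. Calculate root-mean-square error with repeated ten-fold cross-validation, splitting by mouse and selecting levels within training folds to prevent leakage. Accept only models that outperform intercept-only and DPOAE-only baselines. Check residuals by threshold, frequency, and exposure to reveal bias.
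7. Exclude recently exposed mice, because this calibration overcounts synapses inside focal lesions.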